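A mouse geneticist would take it for granted that a brown-fat deletion line, clean in several other organs, acts only in brown fat. Today's reading says that Ucp1-CreERT2 also acts in a few choroid plexus cells in the brain. What I take from this is that "specific" extends only as far as someone has looked.

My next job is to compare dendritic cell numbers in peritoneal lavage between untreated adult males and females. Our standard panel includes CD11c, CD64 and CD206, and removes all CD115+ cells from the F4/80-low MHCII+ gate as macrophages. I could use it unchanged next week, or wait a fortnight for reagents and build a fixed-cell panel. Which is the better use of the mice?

I am trusting one marker to remove one cell type, and if its reach is broader, other cells go with it. CD115 is my deletion line, and its overlooked territory is the apparent conventional dendritic cells mixed with macrophages in the CD115+ CD11c+ subset. I would undercount dendritic cells, and couldn't assume an equal loss in both sexes.

Unlike a separate brain structure, these cells can't be dissected out, and CD64 and CD206 won't resolve them. I'll wait and add intracellular RELMα, staining surfaces cold before fixing and permeabilising. A matched fluorescence-minus-one control will set the boundary. Mouse by mouse, RELMα-positive double positives will count as macrophages, and the negative ones will join my CD115− CD11c+ dendritic cells before I compare the sexes.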